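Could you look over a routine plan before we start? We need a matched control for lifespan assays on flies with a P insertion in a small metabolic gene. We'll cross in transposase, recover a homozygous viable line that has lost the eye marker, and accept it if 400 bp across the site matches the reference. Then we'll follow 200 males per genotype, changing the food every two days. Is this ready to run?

The step I'd pause over is certifying a whole gene from the one spot where it was cut and rejoined. A local test speaks only for the DNA it covers, so any change left farther out gets counted as perfect restoration.

Your read reaches about 200 bases each way, yet the control has to be normal throughout the gene. Viability doesn't establish that, because a partly disabled gene may still support a healthy-looking fly. If both genotypes are impaired, their survival curves could lie close together, and you would underestimate the gene's effect after months of work.

P-element excisions that leave no remnant can still have a few bases inserted or deleted 1–2 kb away, probably as a result of repair. Nobody knows how often, as there is little evidence to go on, but you should check before calling your line precise.

Prepare DNA from homozygous adults and amplify the entire transcript and promoter in overlapping pieces, going at least 2 kb to either side of the insertion. Expect about 5 kb for a small gene. Sequence every product, even if its size is right, alongside the parental insertion stock and your background strain. The reference alone can't distinguish a new lesion from an old polymorphism.

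If a change is unique to the excision, confirm it with a fresh PCR and choose another line, even if the change is non-coding. Start ageing the flies once your control matches the parental flanks throughout.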